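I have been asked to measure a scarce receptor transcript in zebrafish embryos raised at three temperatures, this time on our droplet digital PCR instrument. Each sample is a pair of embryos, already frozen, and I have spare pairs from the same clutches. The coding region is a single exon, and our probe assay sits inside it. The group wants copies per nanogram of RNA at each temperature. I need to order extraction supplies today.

Droplets will count a genomic copy as readily as a cDNA copy, so leftover DNA would inflate my answer. My instinct is to buy RNAqueous Micro because it includes DNase, but at this input that digest can leave DNA behind, and some can survive a second one. I will order RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all of it. That preference rests on limited evidence, so I will check it on the spare embryos.

I will make about five extractions with the column and five without, then treat half of each eluate with Heat&Run DNase. I will run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. One assay will target a reference gene with primers that amplify genomic DNA. The other will target a multicopy repeat, whose abundance exposes residue the gene assay misses.

Within each assay, the fraction remaining is about 2^(Cq untreated − Cq treated). A weak repeat signal alone means traces, and further digestion is optional. If the gene amplifies too, I will add the digest and retest before making droplets.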